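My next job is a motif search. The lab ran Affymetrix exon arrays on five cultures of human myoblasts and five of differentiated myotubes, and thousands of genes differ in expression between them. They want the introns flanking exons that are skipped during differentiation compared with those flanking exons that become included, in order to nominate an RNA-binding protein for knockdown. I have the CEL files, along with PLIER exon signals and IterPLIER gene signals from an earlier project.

A quick search based on those tables could return motifs that merely distinguish induced genes from repressed ones, and we would knock down the wrong protein. My exon lists come from the splicing index, SI = ΔE − ΔG, the log2 exon change minus the log2 gene change. Expression cancels only if both estimates respond to it equally. IterPLIER gene changes tend to exceed PLIER exon changes, so my skipped list would fill with ordinary exons from induced genes, and my included list with those from repressed genes. Stricter p-values would not rescue either list.

So I will start from the CEL files.

1. I will run `apt-probeset-summarize -a rma` twice, with core probesets (`-s`) for exons and core meta-probesets (`-m`) for genes. Using RMA at both levels is the essential change. Its output is already log2 and needs no offset.
2. I will add `-a dabg` and the antigenomic background probes to the exon run. An exon is present in a group if p < 0.05 in at least half its samples.
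3. I will keep uniquely hybridizing exons present in either group, within genes that have at least half their exons present in each group. I may also drop genes below median expression.
4. I will subtract gene from exon signal in each sample and test myotubes against myoblasts. A negative SI means more skipping in myotubes.
5. I will plot SI against ΔG, expecting a correlation near zero, and count skipped and included calls separately for induced and repressed genes. Splits as uneven as 70:30 are ordinary. Something near 90:10 that flips with gene direction means I should revisit the summarization.

Only then will I extract the introns and search for motifs. RMA removes this bias, but it has not been shown to call individual exons more accurately, so I want RT-PCR on several exons from each list before anyone orders siRNAs.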